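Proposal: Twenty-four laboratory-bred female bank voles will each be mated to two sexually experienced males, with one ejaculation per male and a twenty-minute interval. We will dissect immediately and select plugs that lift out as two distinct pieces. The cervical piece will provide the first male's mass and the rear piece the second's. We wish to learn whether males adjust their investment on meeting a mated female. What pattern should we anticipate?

Review: Your selection rule assumes that objects which come apart easily were made separately. Ease of separation, however, tells you where a structure is weak. If one deposit has bonded to another, the weak place can be well within the later one, and the earlier deposit carries away material that was never its own.

This happens with bank vole plugs. Both males' protein can be present in the cervical piece, and the rear piece is then an incomplete sample of the second male's output. Expect your figures to be biased against second males, with an equal surplus in what first males appear to have retained. You could easily report that males economise with mated females even if they deliver exactly their usual amount. The evidence is too thin to say how large the shift will be. You may also find few qualifying specimens, since an intact plug from the second male is a common outcome.

I would remove the claim that split plugs yield two individual masses. List each piece's position and weight and their sum, code both males as missing in confirmed or suspected mixtures, and give the number affected. These females can remain in a retention analysis, flagged as unconfirmed where you judge by appearance. Obtain each male's baseline plug size from a single mating after a week or more of rest, and compare it only with double-mating plugs confirmed by isotope labelling to be his alone.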